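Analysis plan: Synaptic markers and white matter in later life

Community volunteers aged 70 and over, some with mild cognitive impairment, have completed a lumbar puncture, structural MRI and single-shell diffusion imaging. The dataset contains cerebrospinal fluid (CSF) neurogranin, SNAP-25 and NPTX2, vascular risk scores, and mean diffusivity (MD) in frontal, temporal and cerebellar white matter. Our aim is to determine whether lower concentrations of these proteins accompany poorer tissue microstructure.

Biological interpretation will depend on whether each association withstands adjustment for ventricular size. Enlarged ventricles may dilute CSF proteins and raise MD by mixing fluid into tissue voxels, producing the slope we predict. Neither anisotropy thresholding nor controlling for white matter volume excludes this.

We will regress total ventricular volume on intracranial volume and define V as the standardized residual. After examining how V relates to each protein and regional MD, we will fit two models to identical participants for every protein and region:

A: MD ~ protein + age + sex + vascular risk

B: MD ~ protein + age + sex + vascular risk + V

We will tabulate both protein coefficients, their confidence intervals and the attenuation, 1 − (coefficient B / coefficient A), then repeat without cognitively impaired volunteers.

Conclusions will rest on coefficient change, since lost significance may only reflect lower precision. Stable associations will be called independent of ventricular size, and substantially weakened ones inseparable from enlargement. The mechanism is unproven, and because enlargement also reflects neurodegeneration, model B may remove real signal.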